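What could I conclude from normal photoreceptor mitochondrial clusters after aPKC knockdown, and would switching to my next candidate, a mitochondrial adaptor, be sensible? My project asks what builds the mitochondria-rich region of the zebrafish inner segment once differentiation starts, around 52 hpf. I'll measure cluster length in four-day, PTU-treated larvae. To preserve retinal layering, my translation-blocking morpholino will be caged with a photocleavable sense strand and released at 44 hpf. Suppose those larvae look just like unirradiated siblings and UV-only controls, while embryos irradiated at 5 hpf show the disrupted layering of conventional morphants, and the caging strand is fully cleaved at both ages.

Normal clusters would appear if aPKC were dispensable, but they would also appear if the photoreceptors still contained enough of it. Complete cleavage at both ages rules out failed uncaging, and the layering defect after release at 5 hpf indicates that the freed morpholino works. Neither shows that protein disappears after release at 44 hpf. Shortened clusters would have been easier to interpret in this respect, since your UV-only controls cover light damage and PTU is common to all groups.

The difficulty is that a translation blocker leaves existing protein untouched. At 5 hpf, it acts before the retina forms, and many divisions dilute whatever aPKC is present. By 44 hpf, retinal cells have already accumulated aPKC at their apical surfaces, and the future photoreceptors are at or near their last division. Depletion then depends mostly on degradation, with only eight hours before differentiation starts. A stable apical pool could build the cluster and perhaps last through day four. Preserved layering offers no reassurance, because it is also what you would see with no depletion at all.

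As it stands, you could conclude only that releasing this morpholino at 44 hpf does not change cluster length. Before switching, stain sections from late-irradiated larvae and unirradiated siblings for aPKC at about 52, 72 and 96 hpf, quantifying the apical photoreceptor signal. Use an antibody that recognizes both aPKC lambda and zeta, since an untargeted paralog could supply the same function, with early-irradiated morphants as the reference for effective depletion.

If the protein is largely gone while the clusters are forming, a major role in setting their length becomes unlikely, and moving to the adaptor is sensible. If it persists, or falls only after they have formed, keep aPKC as an untested candidate and use an approach that counters the existing protein, such as a dominant negative induced as photoreceptors differentiate.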